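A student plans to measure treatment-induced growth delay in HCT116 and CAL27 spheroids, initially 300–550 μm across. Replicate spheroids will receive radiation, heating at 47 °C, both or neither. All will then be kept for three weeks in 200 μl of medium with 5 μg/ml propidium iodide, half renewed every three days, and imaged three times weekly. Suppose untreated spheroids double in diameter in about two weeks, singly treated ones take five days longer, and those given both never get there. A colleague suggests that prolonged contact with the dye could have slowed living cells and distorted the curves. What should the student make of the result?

Propidium iodide does intercalate into DNA, but it is doubly charged and largely excluded by intact membranes, so at 5 μg/ml (about 7.5 μM) it mainly reaches cells that are already dead. Renewing half the medium doesn't raise that concentration. Every arm gets the same exposure, and your controls still increase roughly eightfold in volume. To create these differences, the dye would have to hold back treated survivors selectively for days. Heating can make membranes leaky, but cells that stay leaky are generally dying anyway, so any such effect should be small.

The three-week window matters more for interpretation. Controls double at about day 14 and singly treated spheroids at about day 19. Simply adding the two five-day delays would put the combination at about day 24, after imaging has ended.

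I would take the curves as real treatment-induced growth delay, with no need to repeat the experiment because of the dye. Report about five days for each single treatment, and more than about seven days for the combination, with doubling not reached by day 21. The combination is more effective than either treatment alone, although failure to double in that time doesn't by itself establish synergy or permanent control.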